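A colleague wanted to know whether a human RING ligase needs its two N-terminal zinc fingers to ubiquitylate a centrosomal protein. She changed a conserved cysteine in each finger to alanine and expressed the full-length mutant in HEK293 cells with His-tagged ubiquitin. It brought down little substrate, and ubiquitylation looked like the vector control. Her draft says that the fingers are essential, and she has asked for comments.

The claim needs one more construct. Her mutant still carries two damaged fingers, which could misfold or obstruct a ligase that would work without them.

She should remove both fingers, cutting where the second predicted fold ends, and keep every residue after it. That includes the disordered stretch leading to the RING. Such linkers can contribute to binding, so trimming down to the catalytic core could give the same misleading failure.

She should then run the deletion beside wild type, empty vector and an inactive RING mutant, the last two showing what endogenous ligases contribute. Binding should be measured by co-immunoprecipitation, and modification separately by pulling down His-ubiquitin and blotting for the substrate.

If both survive at comparable expression, the fingers are dispensable under these conditions, whatever the cysteine mutant does. If either is lost, she should try other boundaries and check self-ubiquitylation before claiming a requirement.

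The evidence for this caution is limited and comes mostly from qualitative overexpression blots. Her conclusion may prove right, and the deletion is how to check.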